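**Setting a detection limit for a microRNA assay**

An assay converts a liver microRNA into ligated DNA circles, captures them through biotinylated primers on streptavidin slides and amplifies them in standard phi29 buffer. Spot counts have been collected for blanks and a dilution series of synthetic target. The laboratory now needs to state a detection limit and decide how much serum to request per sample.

On streptavidin glass, a circle amplified in ordinary buffer does not reliably yield one spot. Its product spreads thinly and unevenly, so it may go undetected or be scored as several peaks. A limit derived from such counts can understate the achievable sensitivity and lead you to request more serum than necessary.

**Remedy.** Repeat the blanks and standards with 15% PEG 4000 present throughout amplification, replacing 15 µl of water with 50% stock in every 50 µl. Incubate for two hours at 37 °C. Nearly every captured circle should now appear as a single bright, round spot. Do not substitute compaction oligonucleotides, which leave counts many times lower.

**Verification.** Look for a slope near one when plotting log counts against log concentration. Because the optimum is known for just one surface, test 0, 10, 15 and 20% on yours.

**Calculation.** Convert the blank mean plus three standard deviations to a concentration using the new curve. Base the serum volume on standards carried through extraction, ligation and capture, since those losses remain.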